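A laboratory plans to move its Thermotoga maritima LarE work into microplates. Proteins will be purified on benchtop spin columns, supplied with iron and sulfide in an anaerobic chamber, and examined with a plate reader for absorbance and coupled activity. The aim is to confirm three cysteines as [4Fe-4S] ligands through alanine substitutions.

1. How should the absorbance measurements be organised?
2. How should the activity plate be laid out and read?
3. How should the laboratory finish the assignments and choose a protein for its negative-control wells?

**Answer 1.** The usual approach is to reconstitute each single variant and look for a lost 410 nm band, but in LarE this misses real ligands. All three singles absorb almost like wild type after reconstitution, whether they sit in a cuvette or a well.

Read them twice. Process wild type and variants identically, and measure A410/A280 at 100 μM protein immediately after aerobic purification, using a UV-transparent plate, buffer blanks and a path length that keeps A280 in range. Equalise time in air across the plate, since wild type also loses absorbance. Expect singles to give about half the wild-type ratio. Then incubate all samples anoxically with DTT, excess iron and a sulfur source, desalt them together, and read again. The early reading is the one that exposes the defect.

**Answer 2.** Give each reconstituted single variant its own wells, and put a wild-type dilution row and no-enzyme wells on the same plate. Keep the proteins anoxic. Expect the singles to produce roughly two-thirds of the wild-type signal, which disqualifies them as negative controls.

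That fraction need not be their true relative activity, because the coupled assay is nonlinear in enzyme amount. Plot signal against wild-type concentration, find the concentration that matches each variant's signal, and divide it by the variant concentration used.

**Answer 3.** A weak initial spectrum does not by itself prove ligation, and surviving activity does not disprove it. When singles stay active, make the three possible doubles and the triple, and put them through the same workflow. Look for activity to decline as ligands are removed. Doubles should be severely weakened, while the triple should have almost no activity or as-purified cluster peak.

Test the triple's folding, for example by circular dichroism, and reconstitute it to learn how much absorbance develops without those cysteines. Once it proves folded and essentially inactive, assign it to the negative-control wells.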